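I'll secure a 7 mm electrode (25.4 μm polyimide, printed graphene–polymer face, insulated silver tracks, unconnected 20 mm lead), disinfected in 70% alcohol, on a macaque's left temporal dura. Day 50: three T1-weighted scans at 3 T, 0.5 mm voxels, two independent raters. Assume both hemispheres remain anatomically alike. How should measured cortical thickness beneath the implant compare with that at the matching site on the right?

With the anatomy alike on both sides, any difference would have to come from the implant changing the image or where your raters draw the boundaries. Macaque temporal cortex is roughly 2 to 3 mm thick, so a consistent boundary shift of a few tenths of a millimetre would matter.

The first possibility is distortion or signal loss from magnetic susceptibility. Silver, carbon and polyimide are not ferromagnetic, however, and you have very little of each. Any field disturbance should be concentrated close to the film's edges, with dura and cerebrospinal fluid separating it from the cortex. A short-echo T1-weighted sequence is also fairly tolerant of such small offsets, so I wouldn't expect a measurable displacement.

The conductors could also shield the radiofrequency field or pick up current. The printed graphene–polymer face is too thin and resistive to shield appreciably, and the silver tracks offer little area for eddy currents. Your unconnected 20 mm lead is far shorter than a resonant length in tissue at 3 T, which is roughly 12 cm or more. Appreciable shading or heating is therefore unlikely.

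Finally, the raters might include the implant in the cortical outline. The substrate is only about a twentieth of a voxel thick, gives essentially no signal and lies outside the dura. Even allowing for the printed layers, its partial-volume effect should be smaller than the ordinary uncertainty in locating the pial surface.

You should find essentially the same cortical thickness beneath the implant as at the matching right-hand site, with both boundaries visible and no substantial signal void. As a rough estimate, expect differences of 0.1 to 0.2 mm, comparable to the variation between your scans and raters, with no systematic thinning or thickening attributable to the electrode.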